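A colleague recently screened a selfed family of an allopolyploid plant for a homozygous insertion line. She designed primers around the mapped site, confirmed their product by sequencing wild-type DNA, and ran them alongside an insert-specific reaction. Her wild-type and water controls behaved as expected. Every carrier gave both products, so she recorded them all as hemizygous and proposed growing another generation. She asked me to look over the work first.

Homozygotes are the only plants in which flanking primers have no amplifiable perfect match. In them, a homeolog that normally loses the competition can produce a convincing "wild-type" band. Neither of her controls recreates this condition, so she may already own the line she wants. How often this happens is not well established, but she can check directly.

I would have her sequence the flanking products from the carriers themselves and compare them with the aligned homeologs and the junction's genomic segment. Consistent homeolog bases identify probable homozygotes. She should then place more distinguishing bases at the primers' 3' ends and show that these plants lose the band while hemizygous siblings do not. A confirmed homozygote that stays blank can replace sequencing in later runs under the same conditions.

If the reads are all on target, she should calculate (2/3)^n for her n carriers. With disomic inheritance, bad luck explains eight about 4% of the time. A small probability points to the insertion itself, so she should test both junctions and favour another line before spending a generation on this one.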